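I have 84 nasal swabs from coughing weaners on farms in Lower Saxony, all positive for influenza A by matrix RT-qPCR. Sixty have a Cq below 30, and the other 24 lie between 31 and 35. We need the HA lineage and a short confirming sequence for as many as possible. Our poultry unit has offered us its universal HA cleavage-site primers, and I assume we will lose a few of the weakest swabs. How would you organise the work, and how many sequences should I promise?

With the poultry unit's pair, you might get only a dozen. Primers validated mainly on bird viruses can miss most European pig swabs, including strong ones, probably because they fit swine HA poorly. Give each swine lineage its own pair instead.

1. Download recent German and neighbouring sequences. Build four alignments, for avian-like H1, human-like H1, pandemic H1 and H3.
2. From each, choose a pair covering about 180–230 bases across the cleavage site. Spend your effort here. Keep the 3′ ends closely matched and degenerate bases few, and shift any primer whose site varies too much.
3. Put all eight primers into a one-step RT-PCR, each at 0.2 µM.
4. Incubate at 48°C for 30 minutes and 94°C for 2 minutes. Cycle 45 times through 94°C for 30 seconds, 55°C for 30 seconds and 68°C for 40 seconds, ending with 2 minutes at 68°C. Follow your kit for enzyme-specific steps.
5. Purify the bands from a gel, sequence them and compare the reads with lineage references. They will be too short for fine clades.

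For planning, allow about nine successes in ten below Cq 30 and one in six above. That gives 60 × 0.9 + 24 ÷ 6, or roughly 58 sequences. Those rates are thinly supported and describe the combined yield of universal and pooled primers, so promise nothing until you have piloted the pool on all four lineages.

If a strong swab gives no HA band, try another segment, such as neuraminidase. A product there means you should inspect the HA primer sites before spending more RNA.

For your 24 weak swabs, lineage-specific multiplex RT-qPCR offers the best chance of at least a label. Run it on some sequenced swabs too, expecting agreement. It can also miss mismatched strains, so sequence any strong dropouts and revise its oligonucleotides.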